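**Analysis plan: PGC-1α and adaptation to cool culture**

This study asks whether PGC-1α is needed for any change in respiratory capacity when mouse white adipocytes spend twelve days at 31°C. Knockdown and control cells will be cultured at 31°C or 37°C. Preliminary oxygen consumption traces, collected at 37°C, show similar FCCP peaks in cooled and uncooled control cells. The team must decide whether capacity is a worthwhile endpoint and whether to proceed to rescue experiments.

**Design.** Every group will be assayed at both 31°C and 37°C. A 37°C assay retains the roughly 2.5-fold basal rise of cool-adapted adipocytes but can conceal their increased maximum. A knockdown that abolished the gain could therefore appear to do nothing. The preliminary peaks do not justify dropping the endpoint.

**Primary analysis.** Maximal respiration will be the peak rate with titrated FCCP minus the rotenone/antimycin-resistant rate, per unit DNA. Using the 31°C assays, we will calculate the adaptation gain as the maximum of cooled cultures minus that of uncooled cultures. We will compare this gain between knockdown and control cells across independent differentiations.

**Secondary analyses.** Because evidence for masking comes from a single laboratory, we will test the interaction of culture and assay temperature for basal, maximal and spare respiration separately. Mitochondrial-to-nuclear DNA ratios, complex subunits and ADP-stimulated respiration in isolated mitochondria will provide corroboration.

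**Decision.** Rescue experiments will proceed if control cells gain capacity in the 31°C assay and knockdown reduces that gain. Without those measurements, the decision will be deferred.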